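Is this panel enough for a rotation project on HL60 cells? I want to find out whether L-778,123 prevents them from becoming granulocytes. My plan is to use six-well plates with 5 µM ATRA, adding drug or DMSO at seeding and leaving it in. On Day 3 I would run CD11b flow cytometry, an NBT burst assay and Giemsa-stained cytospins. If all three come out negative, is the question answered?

Add RT-qPCR and a 24-hour washout before you call a block. In this system, continuous L-778,123 gives low surface CD11b, a poor burst and almost no segmented nuclei even though granulocytic genes are strongly induced. Your three assays would agree and still miss that response.

For the RNA, harvest on Day 3 and measure ITGAM, which encodes CD11b, along with ITGB2 and JAML. You need four conditions: untreated, drug alone, ATRA plus DMSO, and ATRA plus drug. High transcripts show that the program is on, though they do not prove that the cells are functionally mature.

For the washout, start extra wells with 5 µM ATRA, with and without drug. At 24 hours, wash both sets into medium containing neither compound. Run your panel on Day 3. The drug-pulsed cells develop surface markers and a functional burst, but their nuclei stay about as unlobulated as after 72 hours of exposure.

Judge differentiation from the transcripts and washed wells, and report the cytospins as a separate nuclear phenotype.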